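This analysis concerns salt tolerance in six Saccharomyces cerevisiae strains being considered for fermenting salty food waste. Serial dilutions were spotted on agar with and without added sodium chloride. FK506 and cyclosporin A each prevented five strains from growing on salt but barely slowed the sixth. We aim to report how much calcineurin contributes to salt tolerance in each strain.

We will estimate dependence from deletion mutants in every background, above all the sixth. Two independent deletions of CNB1, which encodes the required regulatory subunit, will be obtained per strain, with all copies removed and complementation at the native locus.

We expect deletion to harm the sixth strain more than either drug did. Although the drugs bind different partners, both may inhibit incompletely in one background at doses that suffice in its relatives.

Untreated mutants and parents will be spotted in fivefold dilutions. A loss of n spots on salt, beyond any loss without salt, represents roughly a 5^n-fold reduction. A mutant that grows worse than its drug-treated parent will suggest incomplete inhibition.

All strains will then be followed in triplicate shaken cultures, with and without salt, for up to 96 hours. A mutant's advantage on agar may disappear in liquid, so we will report low dependence only if both formats support it.

Evidence for this gap is limited and comes from another fungus. These comparisons will test it here, and no correction factor will be applied.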